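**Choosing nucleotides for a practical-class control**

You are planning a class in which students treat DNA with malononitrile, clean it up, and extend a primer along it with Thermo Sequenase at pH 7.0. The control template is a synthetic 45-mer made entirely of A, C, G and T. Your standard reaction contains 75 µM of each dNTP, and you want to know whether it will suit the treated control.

Keep the standard mix. A change is needed when malononitrile has converted 5-formylcytosine into the adduct MfC and the enzyme must copy across it. Thermo Sequenase at pH 7.0 then inserts A or G, stalling after A, and using 37.5 µM dATP with 150 µM dGTP eases the stall. This control contains no 5-formylcytosine, so treatment creates no MfC and that stall cannot arise. Have the students run their extensions with all four dNTPs at 75 µM.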